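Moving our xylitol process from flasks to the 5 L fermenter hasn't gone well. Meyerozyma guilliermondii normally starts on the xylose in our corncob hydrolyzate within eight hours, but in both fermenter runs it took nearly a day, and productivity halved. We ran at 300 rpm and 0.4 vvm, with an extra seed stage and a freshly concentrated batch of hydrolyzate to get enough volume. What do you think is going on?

My best bet is the new hydrolyzate. Concentrating it enriches phenolics, salts and often acetate, and overheating creates more inhibitors, all of which can lengthen the lag. There are three causes to separate, in this order.

1. The batch may be more inhibitory. Compare acetate, furans, phenolics, sugars and pH with the old one, as extra glucose also delays xylose use. Dilute it or try 1 to 2.5% activated charcoal for an hour, and start near pH 5.5 to 6.
2. The extra seed stage may deliver stale or uninduced cells. Grow the last stage on xylose with 25 to 50% hydrolyzate, harvest while it is growing, and match the flask pitch.
3. Oxygen transfer may be wrong. Too little stalls xylose use, while too much favors biomass over xylitol. Try holding dissolved oxygen above 20% during initial growth, then reduce agitation for production.

Before another fermenter run, cross old and new hydrolyzate with old and new seed trains in duplicate flasks, sampling at 0, 4, 8, 12 and 24 hours. If the old batch is gone, substitute charcoal-treated new material. The lag should follow the culprit.

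If every flask starts promptly, look to the vessel. Try 400 to 500 rpm initially, and sterilize the hydrolyzate as you did for flasks, since a large volume stays hot much longer.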